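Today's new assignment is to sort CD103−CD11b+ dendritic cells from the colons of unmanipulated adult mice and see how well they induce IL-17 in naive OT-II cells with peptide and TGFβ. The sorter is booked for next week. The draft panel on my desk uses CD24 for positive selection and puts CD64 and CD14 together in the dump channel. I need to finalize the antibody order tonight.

I must pull CD14 out of that dump and add CD26. Roughly 30% of the colonic CD64−CD24+CD103−CD11b+ gate carries CD14, including Th17-inducing dendritic cells I want. Yet CD64 alone would admit macrophages that induce Th17 poorly and also lack F4/80, CD88 and CX3CR1. I'll plot CD14 against CD26 within that gate, collect CD14−CD26+ and CD14+CD26+ dendritic cells separately, and keep CD14+CD26− macrophages out of both tubes. These assignments come from one laboratory, so I'll confirm that my dendritic fractions phagocytose only weakly.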